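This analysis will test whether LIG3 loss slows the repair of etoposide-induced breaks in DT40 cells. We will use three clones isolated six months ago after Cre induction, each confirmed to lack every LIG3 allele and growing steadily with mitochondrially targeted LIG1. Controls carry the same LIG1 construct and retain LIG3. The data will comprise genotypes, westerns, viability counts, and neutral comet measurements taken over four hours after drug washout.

A hasty analysis would treat these clones as freshly induced cultures and reject any measurement lacking a depletion time course. That concern belongs to the first days after deletion, when ligation collapses by days 2 to 3, the band lingers, and apoptosis follows around day 4. Timing then relies on whole-cell plasmid joining, which chiefly reflects LIG3. Laboratories report mixed results on this pattern, so anyone adding fresh inductions should check it first.

Our clones lost the gene six months ago and are stably rescued. Growth has long since diluted out the original enzyme, so we will classify cells by genotype and proceed conventionally.

We will subtract untreated comet values, normalize to damage at washout, and calculate the area under each recovery curve. Independent cultures will be summarized within clones, and the genotype difference will be reported with a confidence interval and viability counts. Individual comets will not count as replicates.

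Similar curves, with a narrow interval, will indicate that LIG3 is dispensable under these conditions, in which LIG4 and LIG1 remain available.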